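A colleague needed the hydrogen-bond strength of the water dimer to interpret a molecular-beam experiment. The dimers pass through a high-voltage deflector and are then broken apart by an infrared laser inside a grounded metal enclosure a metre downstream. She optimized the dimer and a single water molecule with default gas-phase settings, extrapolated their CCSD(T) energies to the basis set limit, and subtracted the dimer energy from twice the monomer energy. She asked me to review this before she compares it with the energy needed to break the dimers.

An electric field stabilizes separate polar molecules as well as their dimer, so a binding energy is meaningful only when both are computed in the same surroundings. For a dimer held in a strong field, zero-field monomers would make their own stabilization look like extra binding. One would then optimize them in that field with their dipoles aligned, and support the resulting energy with the donor O–H red shift, because the contact length can stay flat while binding grows.

Her dimers, however, break apart inside a grounded enclosure, well away from the deflector. The polarization induced upstream disappears when they leave the field. Zero field is therefore the right condition for both dimer and fragments, and her calculation stands.

She should report D = 2E_monomer − E_dimer as planned. For comparison with the measured dissociation energy, she should make the usual correction, subtracting from D the amount by which the dimer's zero-point energy exceeds that of the two monomers. No field scan is needed.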